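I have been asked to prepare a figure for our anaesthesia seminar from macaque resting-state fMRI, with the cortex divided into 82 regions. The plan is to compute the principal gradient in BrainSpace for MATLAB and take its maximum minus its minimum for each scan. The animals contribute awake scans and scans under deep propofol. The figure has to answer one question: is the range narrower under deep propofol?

I will use the default diffusion embedding, with the normalized angle kernel, 10% density and alpha 0.5, and compare the two states directly.

Is there anything those settings could hide from me? In macaque cortex parcellated this coarsely, they do miss narrowing that other settings detect. Light propofol and deep sevoflurane become significant when 50% or 90% of connections are kept, and a cosine kernel picks up both of those plus light sevoflurane. With any of those conditions on my slide, I would vary kernel and density and show every version. I would do the same before telling an audience that a drug leaves the range alone.

My only anaesthetic condition is deep propofol, though. The defaults already detect narrowing there, and cosine and the denser matrices agree. Nobody is asking which pipeline is most sensitive, so the extra runs would not change the answer.

After the usual motion checks, I will plot each animal's awake and propofol ranges, test the difference with scans grouped by animal, and put the three default settings in the caption.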